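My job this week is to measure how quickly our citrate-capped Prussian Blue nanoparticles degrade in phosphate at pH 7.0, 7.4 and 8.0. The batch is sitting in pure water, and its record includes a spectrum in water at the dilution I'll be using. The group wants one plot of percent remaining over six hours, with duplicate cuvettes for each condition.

Each trace will come from a fast spectral change followed by slow destruction. Raising the pH reversibly blue-shifts and weakens the band within seconds, by around a fifth at pH 7.4, while decomposition needs hours. If I normalized to the batch spectrum, each condition would show a false initial loss, and its size would depend on pH.

So every cuvette must provide its own 100%. I'll blank with the matching buffer, add stock to buffer already at temperature, mix, and read inside a minute. Staying at 690 nm, I'll plot 100 × A(t) / A(just mixed), both blank-corrected and from that cuvette. Water becomes a separate stability control.

I'll read frequently at first and extrapolate to mixing if the signal falls rapidly. I also need to check for pH drift, especially at 7.0, where absorbance should be most sensitive to it.

I don't know the step size for citrate-capped particles, so I'll measure it. Returning a fresh aliquot to the stock's pH, with a volume correction, will show whether the spectrum recovers.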